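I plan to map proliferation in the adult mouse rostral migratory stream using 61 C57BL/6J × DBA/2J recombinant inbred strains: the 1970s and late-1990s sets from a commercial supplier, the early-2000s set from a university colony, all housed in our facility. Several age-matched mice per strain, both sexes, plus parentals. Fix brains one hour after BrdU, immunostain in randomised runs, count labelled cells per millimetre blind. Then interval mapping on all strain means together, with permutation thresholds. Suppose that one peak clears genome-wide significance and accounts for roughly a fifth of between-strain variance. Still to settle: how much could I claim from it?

Could pooling the three sets manufacture the peak? They would have to differ both in proliferation and in allele frequency at that locus. Shared housing and randomised staining remove the obvious batch effects, and all sets segregate essentially the same two parental genomes, so allele imbalances should mostly be modest. Roughly, even if set explained 30% of trait variance and an unusually high 20% of genotype variance at a marker, that would yield only about 6% of trait variance, well short of a fifth. Set differences could nudge a borderline score, but are an unlikely source of the whole peak.

With 61 strains, the effect estimate will probably be inflated by selecting the highest peak, and the interval will probably span many genes.

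I can claim a significant QTL influencing the number of S-phase cells per millimetre of adult stream, accounting for an estimated fifth of between-strain variance in this panel. I will report its support interval and which parental allele raises the count, and treat genes within it as candidates.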